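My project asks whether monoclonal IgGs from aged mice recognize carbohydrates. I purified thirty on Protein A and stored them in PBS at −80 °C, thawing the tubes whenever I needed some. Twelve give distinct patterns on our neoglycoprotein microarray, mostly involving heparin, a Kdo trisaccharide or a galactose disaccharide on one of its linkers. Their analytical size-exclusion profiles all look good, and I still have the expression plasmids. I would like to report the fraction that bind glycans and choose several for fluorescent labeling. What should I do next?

Reporting twelve of thirty now could count handling damage as an immune specificity. Freezing IgG without protection, or exposing it to acid, can produce distinct array patterns despite good size-exclusion profiles. The spots you name are the kinds that attract damaged antibody.

1. Find your slide's vulnerable spots. Run a fresh IgG against a known protein beside portions that were repeatedly frozen in PBS or held at pH 2.5 for five minutes and neutralized. Note which spots appear, including dinitrophenylated BSA if it is printed.
2. Express the twelve again, along with that control. Preparative size exclusion of old stocks can remove many false signals, but merely adding stabilizer is not known to reverse damage.
3. Neutralize Protein A eluates as they emerge, and follow with preparative size exclusion where possible.
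4. Determine concentrations, hold back unfrozen references, and profile those promptly.
5. Protect the remainder before it is ever frozen, which is the essential change. Add 50 µL of 1 M trehalose per 200 µL of antibody for a final 0.2 M, and multiply the IgG concentration by 0.8. The alternative is 1% BSA, made with one part 10% stock to nine parts antibody, but it interferes with labeling. Compare both if you suspect a glucose binder, since competition by trehalose has not been tested.
6. Freeze 20 µL aliquots rapidly and keep them at −80 °C. Thaw each in water and discard leftovers.
7. Repeat the array with the identically stored control. Discount signals that the control shares, that follow charge or that depend on a single linker. Give more credit to families of related glycans.
8. Leave out clones that bind only vulnerable spots, noting that some may be real, and count only hits confirmed by another assay.

Protection has been examined for few antibodies, and not over months, so check later aliquots against your early unfrozen profiles.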